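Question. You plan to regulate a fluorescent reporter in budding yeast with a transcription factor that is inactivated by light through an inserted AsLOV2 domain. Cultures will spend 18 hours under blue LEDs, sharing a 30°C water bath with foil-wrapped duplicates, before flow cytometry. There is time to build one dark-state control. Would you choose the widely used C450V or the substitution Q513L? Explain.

Model answer. Heating by the LEDs is the obvious concern, but the shared bath holds all cultures at one temperature.

More important is that a small change is trusted to silence a process completely. Such changes often leave a remainder, which a sensitive measurement makes conspicuous. People told to stop aiming during a reaching test probably still aim a little, and this gets mistaken for unconscious learning.

Here, removing the cysteine prevents the flavin adduct but may not prevent signalling, and the reporter sums any remainder over 18 hours. The control would dim under light, and real switching would be blamed on light damage.

I would choose Q513L. In mammalian cells lit overnight, C450V can retain about twentyfold switching, against about 150-fold for wild type, whereas Q513L can abolish it. Laboratories report mixed results, and in yeast this is only a suspicion. I would therefore test mutant, parent and factor without AsLOV2 in light and darkness for the full 18 hours, subtracting autofluorescence. I would accept Q513L only with a dark/light ratio near one and output resembling the unlit parent's.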